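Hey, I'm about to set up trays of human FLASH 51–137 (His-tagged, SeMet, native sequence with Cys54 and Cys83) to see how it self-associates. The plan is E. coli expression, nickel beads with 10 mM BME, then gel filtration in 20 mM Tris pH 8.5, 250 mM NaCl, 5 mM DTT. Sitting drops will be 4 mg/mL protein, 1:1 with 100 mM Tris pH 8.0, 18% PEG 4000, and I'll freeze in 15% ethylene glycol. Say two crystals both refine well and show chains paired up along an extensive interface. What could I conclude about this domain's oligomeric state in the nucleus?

I'll start with the cysteines, since a disulfide could tie together chains that would stay apart in the reducing nucleus. DTT does oxidize over days at this pH, and the drop initially halves it to 2.5 mM, so a late disulfide is possible. But to change the answer, that bond would have to create the pairing. The protein is kept reduced throughout purification, and a chance crosslink is unlikely to generate an extensive, complementary interface. If one appeared within such an interface, it would more likely have trapped an existing dimer. I can also inspect Cys83, and Cys54 if it is ordered, in the density, remembering that X-rays can break disulfides.

Then I think about the usual rules for separating real interfaces from lattice contacts. They were built largely on compact, globular proteins, whereas this 87-residue fragment is likely to be an elongated coiled coil. Long helices can bury considerable area just by packing, and truncation can alter their register. Two crystals from the same condition wouldn't exclude that. Still, continuous hydrophobic knobs-into-holes packing over several heptads is quite distinct from incidental contact, and the selenium positions will help fix the register. Shape matters more for gel filtration, where a rod elutes early against globular standards, so I wouldn't count subunits from elution volume.

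Finally, 4 mg/mL is roughly 0.35 mM, far above plausible nuclear levels. A weak interaction might vanish on dilution, but a long interface argues against that, and FLASH is locally concentrated in histone locus bodies.

I'd conclude that the domain forms a genuine dimer, most likely a coiled coil, and that this probably underlies its self-association in the nucleus. I'd set up the trays as planned. The structure wouldn't establish the stoichiometry of full-length FLASH with its partners. SEC-MALS under reducing conditions, including a C54S/C83A variant, would confirm the dimer, and an interface mutant in cells would test the nuclear inference.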